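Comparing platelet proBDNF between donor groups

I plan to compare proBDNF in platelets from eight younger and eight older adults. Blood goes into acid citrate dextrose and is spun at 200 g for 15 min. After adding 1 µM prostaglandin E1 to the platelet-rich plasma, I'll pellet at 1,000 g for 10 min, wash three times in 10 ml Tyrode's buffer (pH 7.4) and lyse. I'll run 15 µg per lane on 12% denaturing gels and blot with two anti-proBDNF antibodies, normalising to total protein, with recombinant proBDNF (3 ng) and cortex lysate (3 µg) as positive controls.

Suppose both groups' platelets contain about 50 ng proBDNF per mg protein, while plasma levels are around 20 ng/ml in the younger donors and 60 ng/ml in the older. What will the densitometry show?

If this blot misled me despite good controls, where would the error have entered? Recombinant protein and cortex lysate show that the antibodies work, but not where the proBDNF in my pellet came from. Plasma carried through the washes could give the older donors a falsely stronger band, so I need to size that up.

Each lane should hold 15 µg at 50 ng/mg, or 0.75 ng of platelet proBDNF. For the 40 ng/ml plasma difference to add even 10% to that, I would need about 2 µl of plasma per lane. That contains roughly 130 µg of protein, far more than my entire load. Besides, if about 100 µl remains after each spin, three 10 ml washes dilute free plasma roughly a millionfold.

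Could plasma protein stuck to the platelets do it instead? Even the older donors' plasma has only about 1 ng of proBDNF per mg of protein, some fifty times less than the platelets, so a nonspecific coating would slightly dilute the signal. Only strong, selective binding that survived all three washes could matter, and nothing here suggests that.

I therefore expect proBDNF bands at roughly 32–35 kDa with similar normalised intensity in both groups, giving an older-to-younger ratio near 1 with either antibody. Each should be roughly a quarter as strong as the 3 ng standard, provided the exposure is linear and the two forms are detected similarly. The threefold plasma difference should not show up in the platelet lanes.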